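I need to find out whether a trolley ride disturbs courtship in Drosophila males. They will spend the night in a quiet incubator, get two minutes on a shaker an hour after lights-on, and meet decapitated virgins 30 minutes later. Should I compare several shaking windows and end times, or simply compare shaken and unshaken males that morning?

Shaking followed by a morning test makes me pause, because the outcome of a prolonged disturbance can depend on its length and timing. Males shaken through a 12-hour night still court well, possibly helped by dawn arousal, while a later or longer window lowers courtship. Such experiments also need equal shaking packed into fewer hours to distinguish sleep loss from jostling.

All of that requires hours of lost sleep. My males will have had their whole night, and two minutes cannot build a comparable debt. The jostling itself is what I want to measure.

I'll take the simple comparison: 24 shaken males, 24 handled alike but unshaken, and 10 minutes of scoring, side by side.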